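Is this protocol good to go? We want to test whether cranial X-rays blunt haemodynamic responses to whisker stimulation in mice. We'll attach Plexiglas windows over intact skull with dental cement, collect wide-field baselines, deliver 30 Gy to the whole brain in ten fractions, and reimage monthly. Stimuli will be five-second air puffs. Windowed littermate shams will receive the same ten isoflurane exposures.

**Best answer**

Most people would query the repeated anaesthesia, but your shams match it.

I'd look at the hardware that shares the dose. When an intervention acts on whatever delivers your signal, the numbers can move without the biology following. Yeast researchers meet this with DTT, a chemical that induces membrane recycling yet probably inhibits the digestion step used to detect it, making its effect look small.

Your delivery step is the window, and this regimen can reduce the optical quality of implanted Plexiglas and cement. Evidence is sparse and the cause unknown, but a blurred view could give smaller responses that you would blame on the vessels. Your shams can't reveal this, because their windows are never irradiated.

Move the surgery to after the radiation course. Drop the baseline, randomise the littermates, and let the unirradiated cohort supply the comparison. A reasonable, untested starting point is to implant both groups 7–14 days after the final fraction, once scalps and weights are satisfactory. Allow recovery and a week of head-fixation practice, then image at matching animal and window ages.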